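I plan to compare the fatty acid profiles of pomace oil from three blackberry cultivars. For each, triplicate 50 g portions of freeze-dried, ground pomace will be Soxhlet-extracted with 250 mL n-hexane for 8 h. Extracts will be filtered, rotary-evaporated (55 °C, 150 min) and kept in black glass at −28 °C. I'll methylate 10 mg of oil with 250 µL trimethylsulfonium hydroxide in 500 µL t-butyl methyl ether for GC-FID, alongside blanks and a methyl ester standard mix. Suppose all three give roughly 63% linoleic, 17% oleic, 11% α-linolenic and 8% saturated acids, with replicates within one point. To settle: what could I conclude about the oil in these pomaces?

Let's start with how much oil we have. At a rough yield of 10%, each portion gives 5 g, or about 17 mmol of fatty acid chains. Could eight hours near 69 °C oxidise enough of that to distort the profile? To raise saturates from even 7% to 8%, we would have to lose about an eighth of all the chains. A noticeably oxidised oil, with a peroxide value of 20 meq/kg, carries about 10 mmol of hydroperoxide per 3,400 mmol of chains. That is 0.3%, roughly forty times too little. Boiling hexane also displaces much of the air, the oil brings its own tocopherols, and the long evaporation runs under reduced pressure. We should expect shifts of a few tenths of a point at most.

Next, does anything run out? At roughly four to six cycles an hour, we wash the ground pomace thirty to fifty times with fresh solvent, so the hexane never saturates and we should recover most of the oil. For methylation, 10 mg of oil contains about 34 µmol of chains, against 50 to 60 µmol of reagent at the usual 0.2 to 0.25 M. That is enough, particularly as glyceride transesterification is base-catalysed. The reagent can cause small polyunsaturate losses, but these ordinary proportions should not reshape the profile.

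With clean blanks and well-resolved standards, we can take the result as it stands. All three pomaces contain a linoleic-rich, hexane-extractable oil, about 74% polyunsaturated and 8% saturated, with a linoleic to α-linolenic ratio near 6:1, as we would expect of oil coming mainly from the seeds. These batches of the three cultivars have essentially the same major fatty acid composition, although differences of around a point could go unresolved.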